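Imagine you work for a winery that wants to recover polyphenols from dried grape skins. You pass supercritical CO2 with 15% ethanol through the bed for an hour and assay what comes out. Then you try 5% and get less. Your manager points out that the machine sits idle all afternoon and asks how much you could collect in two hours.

Trace the weaker run's own curve before you answer. Collect fractions for two hours under both conditions, plot cumulative yield per gram, and give each its own plateau. Why? Because cutting ethanol can lower the ceiling, and a shared ceiling then promises too much. Multiply your one-hour yield ratio by the weaker run's gain from doubling. If you start at half and the curve has flattened, you'll reach about 55%. If it keeps climbing, you might nearly draw level. Researchers see both outcomes, so test your own skins.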